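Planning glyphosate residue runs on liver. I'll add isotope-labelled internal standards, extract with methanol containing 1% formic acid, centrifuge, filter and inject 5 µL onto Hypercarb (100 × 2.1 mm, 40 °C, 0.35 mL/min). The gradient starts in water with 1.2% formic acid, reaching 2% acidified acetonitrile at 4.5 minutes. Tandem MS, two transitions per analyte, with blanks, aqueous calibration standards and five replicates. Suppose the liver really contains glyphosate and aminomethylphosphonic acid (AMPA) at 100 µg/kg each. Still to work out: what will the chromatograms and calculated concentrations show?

Let's follow both compounds out of the liver. Assuming 0.1 to 0.5 g of tissue per mL, we have at most roughly 10 to 50 ng/mL, or 50 to 250 pg injected. Both are very polar, and glyphosate especially binds metals in this iron-rich tissue, so some will stay with the pellet in acidified methanol. Equilibrated labels correct that loss, but cannot restore signal.

Next we inject methanol into an almost wholly aqueous mobile phase. Our 5 µL is only about 2% of a column liquid volume of roughly 0.25 mL, which the better-retained glyphosate should tolerate. AMPA, however, has little net charge at this pH and is barely retained. It emerges near the roughly 0.7-minute void, with little chance to refocus, so it can broaden or develop a shoulder.

Then we reach the source, where the larger problem lies. Spinning and filtering have left salts and abundant polar liver metabolites in the extract, and many elute alongside AMPA. Severalfold to tenfold suppression is plausible as a rough estimate. With so little injected, that can push the weaker transition into noise. Labelled AMPA suffers equally, which preserves the ratio only while both peaks remain measurable.

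So we expect clean peaks in the aqueous standards and a usable, probably smaller glyphosate peak in liver, calculating near 100 µg/kg. AMPA will probably be early, much weaker and misshapen. Where we can integrate it, its own label should centre results near 100 µg/kg with more scatter, but it may fail confirmation or quantification altogether. Before the series, we should compare spiked liver extract with aqueous and methanolic standards and try a fivefold aqueous dilution. If AMPA remains inadequate, we need cleanup or a column that retains it, such as an anion exchanger.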